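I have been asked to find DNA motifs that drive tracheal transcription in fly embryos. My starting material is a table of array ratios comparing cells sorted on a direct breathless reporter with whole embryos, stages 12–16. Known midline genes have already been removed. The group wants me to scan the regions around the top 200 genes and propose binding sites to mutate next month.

Tables like this come from a machine that collects fluorescent cells regardless of their anatomy. With breathless, that includes endoderm, amnioserosa and lateral ectoderm, all untouched by the midline filter. My strongest motif could therefore belong to an amnioserosa programme.

Before scanning, I will look up each candidate's in situ pattern, request stains where none exists, and keep only genes seen in trachea. If too few survive, I will propose a fresh sort on a narrower, validated label. The existing ranking can tell me which genes to check first.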